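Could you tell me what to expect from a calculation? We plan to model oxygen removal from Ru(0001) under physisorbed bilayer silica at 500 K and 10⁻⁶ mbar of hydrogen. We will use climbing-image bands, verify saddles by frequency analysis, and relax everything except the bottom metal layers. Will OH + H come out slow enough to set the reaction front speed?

False saddle points are the familiar concern, and your frequency checks cover them.

Less obviously, you are giving a weakly adhering sheet complete freedom. Any such sheet can then find its favorite position for each state, whether or not its real surroundings would allow that.

Expect your OH + H barrier to lie around 0.7 eV below the laterally pinned value, apparently because sliding keeps a ring center above the transition state. Water escape will look much slower. Neither barrier is established as the real one, and ranking surface steps could miss the bottleneck altogether.

Add a second series with the silica's x and y held at their starting values and z free. In both, calculate hydrogen entry through each layer, taking the path's highest point as the transition state. Solve the kinetics separately, then scale each step's forward and reverse constants together. At your pressure, expect front speed to respond to hydrogen entry and not to OH + H in either series.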